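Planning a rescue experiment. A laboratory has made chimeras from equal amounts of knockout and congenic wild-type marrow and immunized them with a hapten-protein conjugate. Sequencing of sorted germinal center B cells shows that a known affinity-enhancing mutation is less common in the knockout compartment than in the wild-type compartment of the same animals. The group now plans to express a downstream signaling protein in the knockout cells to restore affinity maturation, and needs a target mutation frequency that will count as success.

The wild-type cells that would supply the target were selected alongside knockout competitors. If those competitors took more T cell help, wild-type selection may have become unusually stringent. A rescue could then be aimed at an inflated target, in cells with little defect to repair.

Before building constructs, make knockout:reference and wild-type-littermate:reference chimeras in parallel and in similar numbers. Match the reference marrow, allotypes, ratio, dose and immunization. Determine the mutation frequency separately in all four populations.

Estimate two differences with confidence intervals, taking mice as replicates and experiments as blocks. Knockout minus littermate gives the deficit available for rescue. Reference beside knockout minus reference beside littermate gives the shift in the neighbors. The control-corrected gap equals the first minus the second and cannot distinguish them.

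Confirm that the two control populations agree. If the knockout falls meaningfully below the littermate, use the littermate frequency as the target. If mainly the reference rises, investigate competition instead. Evidence for such rises rests on one receptor and the mechanism is unproven, so check that any shift repeats.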